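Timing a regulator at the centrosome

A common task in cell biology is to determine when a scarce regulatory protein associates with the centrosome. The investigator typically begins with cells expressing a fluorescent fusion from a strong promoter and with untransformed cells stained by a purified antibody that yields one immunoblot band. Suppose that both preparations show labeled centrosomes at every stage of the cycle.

Agreement is persuasive only when two methods are unlikely to give the same wrong answer. Here, overexpression can prolong apparent residence, and antibody binding to a permanent component of similar mass can imitate it. Such cross-reaction remains a hypothesis in any given case and is tested by staining null or depleted cells.

Native timing is measured by filming a knock-in. The endogenous gene is tagged with mNeonGreen, with no added promoter, and verified by PCR. Weak fluorescence calls for a tandem tag, which adds brightness without requiring more protein.

Cells coexpressing red tubulin are imaged gently, beginning before mitosis. Times are counted from interphase microtubule breakdown. An arrival or departure at time t is expressed as t/A before anaphase onset, A, and as (t−A)/(C−A) thereafter, where C is cytokinesis. Means, standard deviations and cell numbers are reported.

The knock-in takes precedence if its growth, development and mitotic duration are normal. Because tags can affect targeting and faint pools may be missed, unlabeled stages are described as "not detectable."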